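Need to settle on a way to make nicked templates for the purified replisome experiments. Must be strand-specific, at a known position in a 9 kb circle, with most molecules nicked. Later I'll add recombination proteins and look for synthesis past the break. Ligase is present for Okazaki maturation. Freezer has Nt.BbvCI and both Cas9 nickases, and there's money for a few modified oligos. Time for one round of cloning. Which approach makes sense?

Use Nt.BbvCI with an oligo replacement cassette, which lets you install a protein-free nick that resists ligation. An ordinary nick would be sealed, and Cas9 stays bound and could obstruct your recombination proteins.

1. Clone three or four identically oriented BbvCI sites about 15 bp apart, placed so that one fork arrives well before any other. Make both orientations in parallel for leading and lagging templates, and check the backbone for extra sites.
2. Nick for an hour at 37°C, add a 50 to 100-fold excess of replacement oligo, heat to 80°C and cool slowly. Order it without a 5′ phosphate and with several 5′ phosphorothioates to slow nick translation.
3. Ligate the oligo's 3′ junction, leaving one nick, then deproteinize and gel filter.
4. Challenge with ligase and run an ethidium gel, aiming for over 90% open circles. Repeat in the full reaction without initiation, digesting for an alkaline gel, because polymerase and flap nuclease can regenerate a ligatable end.

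If the nick disappears, try a 5′ phosphorylated, 3′ dideoxy oligo, bearing in mind that the blocked end may compromise later repair synthesis. If clustered nicks are acceptable, clone a backup in parallel with each site flanked by tet operators. Nick, remove the enzyme and prebind Tet repressor to inhibit ligation, checking that the nicks persist and your replisome passes the repressor. For a quick pilot, simply nick and dephosphorylate. Either way, make a sealed control with an ordinary phosphorylated oligo.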